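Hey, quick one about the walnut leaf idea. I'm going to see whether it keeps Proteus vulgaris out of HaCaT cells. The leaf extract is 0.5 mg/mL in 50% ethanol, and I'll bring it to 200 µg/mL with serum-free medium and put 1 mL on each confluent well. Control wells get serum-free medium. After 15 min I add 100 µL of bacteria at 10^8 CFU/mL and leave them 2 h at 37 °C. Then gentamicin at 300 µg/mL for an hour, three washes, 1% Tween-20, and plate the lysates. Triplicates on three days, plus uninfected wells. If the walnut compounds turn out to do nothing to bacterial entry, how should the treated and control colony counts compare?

Look at the ethanol that comes along with the extract. Going from 500 to 200 µg/mL is only a 2.5-fold dilution, so your treated wells will contain 20% ethanol, and still about 18% after you add the bacteria. Your controls have none. Cell assays usually keep ethanol at or below roughly 0.5%, and over two hours at your level will wreck the membranes and kill most of the HaCaT cells.

That matters because the assay counts bacteria sheltered from gentamicin by an intact cell. Leaky cells let the drug in, and detached cells leave with the washes. That much ethanol will also harm the Proteus directly. So even if the walnut compounds do nothing, expect treated counts far below control, possibly near zero, on all three days. It would look just like excellent protection, and plating uninfected wells wouldn't reveal the cause.

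I'd dry the extract down and make a much stronger stock. If it dissolves at 40 mg/mL in 50% ethanol, a 200-fold dilution gives your dose with 0.25% ethanol. Give the controls the same solvent concentration. Then check HaCaT viability and attachment over the full exposure, since the extract could be toxic in its own right, and check Proteus survival in the same medium without cells. With those unaffected, an extract that does nothing to entry should give about the same counts as the vehicle control.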